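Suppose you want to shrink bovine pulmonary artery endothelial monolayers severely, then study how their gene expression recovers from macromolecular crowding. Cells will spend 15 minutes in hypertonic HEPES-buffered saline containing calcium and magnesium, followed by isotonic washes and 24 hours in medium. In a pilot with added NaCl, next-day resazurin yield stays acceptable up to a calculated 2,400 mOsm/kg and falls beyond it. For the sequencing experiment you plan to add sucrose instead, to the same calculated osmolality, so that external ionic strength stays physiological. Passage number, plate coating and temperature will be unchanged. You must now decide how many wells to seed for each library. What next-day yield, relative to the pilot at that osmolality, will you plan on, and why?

The pilot puts 2,400 mOsm/kg at the edge of what these cells tolerate in NaCl. Since water follows osmolality, the simple forecast is that sucrose will give the same yield, or a slightly better one because the cells are spared the salt.

Now picture the sucrose wells coming up sparse the next morning, with every solution made as calculated. The most likely explanation would be that equal calculated osmolality had not produced equal shrinkage.

There are good grounds for expecting that. You need roughly 2,100 mOsm/kg from the added solute, which means about two moles of sucrose per kilogram of water. At that concentration sucrose is markedly nonideal, exerting perhaps a fifth more osmotic pressure than its particle count suggests, whereas NaCl exerts slightly less than its count. The real exposure could be near 2,800, beyond the point where your pilot began to fail.

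The solutes also behave differently at the membrane. Sodium and chloride can enter through transporters and leaks, bringing some water back and limiting shrinkage. Sucrose is largely excluded, so the cells should stay smaller. Nor does physiological ionic strength outside protect the interior, where water loss concentrates the cell's own salts along with its proteins.

Could sucrose nevertheless be gentler? Less salt loading should mean less swelling during the washes, and that is a real benefit. With only fifteen minutes of exposure, however, I would not count on it to offset deeper dehydration, though results differ between laboratories on whether sucrose damages these cells more than NaCl does. Viscosity will slow the washes, but mainly adds a handling nuisance. Calcium, magnesium and the unchanged coating give no reason to expect a separate attachment problem, and a day of recovery should reduce any passing effect on resazurin metabolism.

I would plan on about one third of the pilot yield and seed three times as many wells per library. Before committing the sequencing batch, run one small sucrose plate beside NaCl and measure next-day yield, because heavy losses would also mean sequencing selected survivors. I am fairly confident that the yield will be lower, but much less sure by how much, since the decline beyond a tolerance limit can be steep.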